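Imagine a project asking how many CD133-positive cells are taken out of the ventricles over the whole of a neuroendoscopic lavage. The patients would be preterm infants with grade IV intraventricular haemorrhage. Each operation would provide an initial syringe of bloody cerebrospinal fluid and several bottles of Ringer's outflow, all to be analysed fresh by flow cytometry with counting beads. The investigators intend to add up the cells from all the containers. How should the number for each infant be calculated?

Start with how a cell reaches the laboratory. It leaves the ventricle either in the initial aspirate or in the irrigation that follows, and it ends up in exactly one container. The number removed is therefore the sum of the numbers in the containers.

If container i holds a volume Vᵢ with a concentration cᵢ of CD133-positive cells, it contributes cᵢVᵢ. The total is N = Σ cᵢVᵢ. A dilute bottle can make a large contribution because its volume is large.

There is a reason to favour the initial syringe when the goal is a stem cell culture. Grown to passage 3, it gives about two thirds CD133-positive cells, whereas lavage gives about a quarter, so the main culture is started from that syringe alone. This project, though, asks for a count of everything removed. A cell in the last bottle has left the infant just as surely as one in the syringe, and dropping any term from the sum undercounts. The investigators' plan is correct.

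The steps follow from the formula.

1. Keep every container and measure its volume.

2. Mix each well, disperse clumps and take a measured aliquot. If a dilute aliquot needs concentrating, record the factor.

3. Stain for CD133 with a nuclear dye and suitable gating controls, and add a known number of counting beads.

4. Calculate cᵢ = (positive cell events ÷ bead events) × (beads added ÷ original fluid volume represented in the tube).

5. Multiply each concentration by the volume of its container.

Do not average the containers' percentages, since they hold different numbers of cells. Add the products from the syringe and every bottle, and report that sum as the number of CD133-positive cells removed from the infant.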